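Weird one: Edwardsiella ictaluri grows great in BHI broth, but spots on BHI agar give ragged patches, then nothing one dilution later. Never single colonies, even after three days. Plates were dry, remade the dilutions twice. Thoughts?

Add catalase to the agar. E. ictaluri can grow as patches on plain BHI agar, and catalase restores single colonies. The likely reason is peroxide, which can form during autoclaving and when plates sit in the light. Crowded cells share enough catalase to clear it, while isolated cells die, so growth stops abruptly instead of thinning into colonies.

These are the causes I'd consider, in order:

- The plates are causing oxidative stress. Make fresh BHI agar, autoclaved for just 15 minutes at 121 °C, without remelting or holding it hot for hours. Cool it to 45 to 50 °C, since heat inactivates the enzyme, and add freshly dissolved, filter-sterilised bovine liver catalase to 100 U/ml (40 mg per litre of a 2,500 U/mg powder). Pour promptly and store cold and dark. Without catalase, try filter-sterilised sodium pyruvate at 0.1%, or 5% sheep blood agar.
- The diluent is killing cells. Carried-over broth protects the first tubes, and remaking the series with the same diluent would repeat the problem. Dilute in BHI and plate within 15 minutes.
- The plates are too dry or too warm. Dry them only until surface moisture disappears, and incubate at 25 to 30 °C in a loosely closed bag, since this species grows poorly near 37 °C.

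To separate these in one run, dilute one fresh culture in both your usual diluent and BHI, out to the eighth tenfold dilution. Spot 10 µl of each series onto your current plates, fresh plates with and without catalase, fresh plates with pyruvate, and blood agar. Look for separate colonies falling about tenfold per step.

Rescue by catalase or pyruvate points to peroxide, while improvement only in the BHI series implicates the diluent. Strains may differ, but keep catalase in all counting plates, including selective ones, unless plain fresh plates give equal, well-separated counts. Incubate the leftover BHI dilutions too, because turbidity well beyond the last growing spot shows that the agar is missing live cells.

Colonies can take about 48 hours and are small, so check daily with a hand lens. If only blood agar works, use it for counts, check that your catalase still bubbles in hydrogen peroxide, and try another lot of BHI agar. If nothing works, a most probable number series in broth will keep you going. Don't calculate doses from the ragged spots, as they could badly underestimate viable numbers.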